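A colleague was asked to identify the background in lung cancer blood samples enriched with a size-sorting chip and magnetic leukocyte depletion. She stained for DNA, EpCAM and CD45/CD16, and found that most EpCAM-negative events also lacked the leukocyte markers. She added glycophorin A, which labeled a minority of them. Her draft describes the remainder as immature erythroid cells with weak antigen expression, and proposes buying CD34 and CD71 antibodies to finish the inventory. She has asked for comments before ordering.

The telling detail is that these objects were selected by size, escaped the beads and then failed every surface stain. Bare nuclei would do all three. They can make up around half of such background, far more than erythroblasts, and further surface antibodies would leave them unidentified.

Order fluorescent concanavalin A, which binds nuclear envelope glycans, and add CD41. Because the lectin also binds cell surfaces, establish its cutoff with intact cells and purposely isolated nuclei. After excluding tumor-marker-positive events, count lectin-positive, lineage-negative objects as bare nuclei, and confirm in brightfield that cytoplasm is missing. Assign leukocytes by CD45/CD16, erythroblasts by glycophorin A and megakaryocytes by continuous CD41 with matching morphology, each negative for the other three stains.

Together these can explain over nine tenths of background. Support for that figure is narrow, so check your own coverage and run healthy blood alongside. Meanwhile, the draft should call the marker-negative events a probable mixture led by bare nuclei, state that this is unconfirmed, and allow that some could be EpCAM-negative tumor cells.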